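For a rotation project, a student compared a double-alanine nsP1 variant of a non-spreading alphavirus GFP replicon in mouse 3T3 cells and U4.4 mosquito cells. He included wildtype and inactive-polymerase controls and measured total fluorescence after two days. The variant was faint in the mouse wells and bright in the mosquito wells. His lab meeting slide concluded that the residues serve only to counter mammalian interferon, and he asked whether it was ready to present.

The slide needs evidence that the glowing cells contain the variant. Restored wildtype can overtake it in one host within two days, and neither control would show that. He should sequence RT-PCR products from DNA-free mosquito cell RNA and from his starting transcript, inspecting both codons for mixed peaks. If the wildtype peak's share of the summed heights has increased, the substitutions also hurt in mosquito cells, and the interferon argument loses its basis. Repeating with a reisolated, sequenced plasmid will help distinguish reversion from carryover.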